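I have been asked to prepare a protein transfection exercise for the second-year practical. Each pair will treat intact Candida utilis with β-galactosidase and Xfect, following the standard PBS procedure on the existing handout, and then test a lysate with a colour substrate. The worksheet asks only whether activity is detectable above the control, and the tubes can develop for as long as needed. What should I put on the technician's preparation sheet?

My first question is whether the buffer needs changing. It matters when the amount of protein acquired limits an experiment: in C. utilis, the PBS procedure yields under half the total activity of early-log cells in salt-free MES at pH 6.0. If I needed heavily loaded cells, I would switch.

But the worksheet asks for a yes or a no. The PBS procedure already delivers detectable β-galactosidase into this yeast with its wall on, and the colour has time to develop. A stronger signal would give the students the same answer.

The class will therefore work as follows.

1. The technician grows the yeast in YPD, washes it and suspends it in PBS. Each pair receives two equal portions.
2. Students mix β-galactosidase with Xfect, using the manufacturer's reagent dose and volume, and leave it for 30 minutes at room temperature. They prepare a second tube with the same amount of enzyme and no Xfect.
3. They add each mixture to a portion of cells and incubate for an hour at 30°C.
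4. They pellet the cells and wash them with PBS.
5. They treat both samples with 1% trypsin in PBS for 5 minutes at 37°C, then wash again. Rinsing alone leaves some enzyme on the outside, where it would produce colour without having entered a cell.
6. They lyse the cells, add substrate and let both tubes develop for the same length of time.

More colour in the Xfect tube than in its control indicates that active enzyme got inside. I will accept "inside the cell" as an answer, but not "in the cytosol", since enzyme in endosomes or vacuoles also escapes the trypsin.

The preparation sheet will list the culture, enzyme, Xfect, trypsin, lysis materials, substrate and ordinary PBS. I am keeping the handout's transfection procedure.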